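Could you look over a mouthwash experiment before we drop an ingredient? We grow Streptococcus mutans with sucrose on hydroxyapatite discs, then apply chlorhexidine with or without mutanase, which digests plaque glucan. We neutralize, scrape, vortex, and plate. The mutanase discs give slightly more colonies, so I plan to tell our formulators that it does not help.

A colony grows from one particle, however many living cells that particle holds. Mutanase may separate clumps that withstand vortexing, so fewer survivors could give more colonies. Hold off on your verdict.

Repeat with buffer-only and mutanase-only discs added, counting the rinses too. A rise with mutanase alone suggests dispersal. Inspect each neutralized suspension microscopically. If clumping differs, sonicate all groups gently until counts plateau and particle sizes match, checking that this spares an already dispersed culture. Only then compare the two mouthwashes. Until then, extra killing is possible but unproven.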